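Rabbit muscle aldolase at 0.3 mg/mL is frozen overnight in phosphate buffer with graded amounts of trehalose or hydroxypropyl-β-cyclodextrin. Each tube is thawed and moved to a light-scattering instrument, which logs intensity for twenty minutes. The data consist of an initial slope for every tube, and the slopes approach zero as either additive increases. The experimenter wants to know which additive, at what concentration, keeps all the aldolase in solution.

Suppose freezing leaves a fraction f of the protein, at total concentration c, in large aggregates. These dominate scattering, so the intensity is roughly I = cfS, where S is their scattering per unit mass and depends on their size.

If f is largely fixed before recording begins, the slope is v ≈ cf(dS/dt). It vanishes when f is zero, but also when growth stops, even with f near one. Zero slope therefore cannot establish any rescue.

Fitting v/v₀ = 1/[1 + (L/L₅₀)^h], with additive-free slope v₀, dose L and steepness h, accordingly gives only the dose L₅₀ that halves the growth signal.

To obtain f, remove the aggregates by centrifugation. The remaining protein absorbance A is proportional to c(1 − f), while never-frozen absorbance A₀ is proportional to c. Hence f = 1 − A/A₀.

Measure this from well below 1 mM to tens or hundreds of millimolar, and select the dose where f reaches zero. Nothing forces f and growth to respond together. A low dose may help or rescue almost nothing, and the additives may swap ranks.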